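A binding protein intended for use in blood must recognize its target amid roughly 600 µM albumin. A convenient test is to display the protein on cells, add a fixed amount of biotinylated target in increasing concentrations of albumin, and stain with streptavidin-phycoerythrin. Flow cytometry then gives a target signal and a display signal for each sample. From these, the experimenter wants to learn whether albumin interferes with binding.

The measured curve combines any competition with albumin's effect on the assay itself. At hundreds of micromolar, albumin can brighten cells that bind target while non-binders stay at background. The baseline for no competition may therefore slope upward, and a flat curve can hide partial inhibition. Subtracting a negative control cannot remove an effect that requires binding.

To find the baseline, carry an unrelated binder of the same target through every albumin concentration. Neither this reference nor the display tag should bind albumin. Include the parental scaffold and an irrelevant binder to reveal nonspecific staining.

If candidate and reference rise together over flat negatives, report retained binding, without claiming higher affinity. If the candidate falls while the reference holds or rises, suspect competition.

For a rough correction, let S be background-subtracted signal divided by display level. Calculate R = S(with albumin)/S(without albumin) and Q = R(candidate)/R(reference). Values near one indicate similar tolerance. Q is unvalidated and assumes equal proportional enhancement, so check it with a second reference. Evidence for the rise is limited, so measure its size in each system.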